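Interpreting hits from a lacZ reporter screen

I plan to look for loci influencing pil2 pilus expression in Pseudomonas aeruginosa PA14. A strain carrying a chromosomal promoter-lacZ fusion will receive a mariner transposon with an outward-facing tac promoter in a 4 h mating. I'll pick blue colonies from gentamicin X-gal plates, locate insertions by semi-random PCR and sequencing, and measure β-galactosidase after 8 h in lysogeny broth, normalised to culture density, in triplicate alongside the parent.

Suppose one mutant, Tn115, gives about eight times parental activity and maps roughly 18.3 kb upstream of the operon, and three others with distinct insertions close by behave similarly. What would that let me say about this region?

Tn115 could differ from its parent by more than the mapped insertion, since a spontaneous mutation or reporter rearrangement could also produce a blue colony. For one isolate, that would be a reasonable doubt. Here, however, four distinct insertions represent independent events. Unrelated activating mutations would have no reason to accompany transposons clustered in one small part of a roughly 6.5 Mb genome, so that explanation is very unlikely.

The mutants also carry a tac promoter that the parent lacks. Direct transcription from it into lacZ would mimic regulation, but would have to cross about 18 kb without terminating, assuming the fusion is at the native locus. That is much less plausible than an effect on nearby genes, and readthrough should favour insertions close to the reporter over a distant cluster.

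Locally, tac does matter. An insertion can disrupt a negative regulator or drive expression of a neighbouring activator, and comparison with the parent cannot distinguish these. Insertions all directing tac towards the same intact gene would favour overexpression, whereas insertions in both orientations within one gene would favour loss of function.

The result would therefore be good evidence that this region contains a locus influencing pil2 promoter activity, with insertions raising reporter output about eightfold under the conditions tested. It would not yet identify the responsible gene, its direction of action or whether it acts directly. Insertion orientation, followed by clean deletion or expression of the candidate in the parent, would resolve the first two points.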